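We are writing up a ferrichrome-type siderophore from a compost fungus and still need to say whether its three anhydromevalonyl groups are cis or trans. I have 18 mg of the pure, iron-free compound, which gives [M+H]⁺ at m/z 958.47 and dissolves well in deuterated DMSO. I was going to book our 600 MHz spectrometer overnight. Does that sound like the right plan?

Yes, book it. Geometry becomes awkward when you have only a trace of the iron complex, since NMR is out of reach and the isomeric complexes fragment similarly. That calls for iron removal followed by MS/MS. Your 18 mg of free ligand is ample for NMR, with no paramagnetic iron to broaden the lines. Acquire proton, HSQC, HMBC and ROESY spectra. A strong ROESY correlation from the vinyl proton to the methyl group indicates cis, while one to the allylic methylene indicates trans. Check all three side chains.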